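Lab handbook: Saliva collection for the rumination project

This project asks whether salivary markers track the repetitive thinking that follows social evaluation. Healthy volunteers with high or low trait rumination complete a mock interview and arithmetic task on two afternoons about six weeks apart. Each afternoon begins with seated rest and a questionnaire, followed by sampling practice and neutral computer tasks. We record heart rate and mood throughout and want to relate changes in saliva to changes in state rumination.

Establish whether rumination rose on each afternoon before interpreting the assays. On a repeat exposure, reliable increases over the early resting score can all but disappear.

1. Obtain three rumination ratings: after the initial rest, immediately before the stress task, and after a matching rest following it. Scores can sink during preliminary tasks, so the first rating alone may hide a rise. Keep it nevertheless, because the middle rating does not follow rest as the final one does.

2. Calculate change from both pre-stress ratings for each afternoon and trait group. Pooling can let a strong first response cover for a missing second one.

3. Convert each change to a reliable change index, (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation and r is scale reliability. Hold the denominator constant across afternoons so that the threshold means the same thing.

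4. Tally indices above 1.96, below −1.96 and in between. Error alone puts about 2.5% in each tail. Perhaps a third of high ruminators will end the second afternoon reliably below the early score, which does not establish relief because the drop may precede the interview.

5. Never substitute heart rate, perceived stress or negative mood for this check. All three can rise without rumination doing so.

6. Compare baselines between afternoons and plot the raw scores. A higher start on returning suggests anticipation. If conditions were counterbalanced, model their order, since differences that flip with order point to a visit effect.

7. If repeat increases are near chance and the mean does not rise against either baseline, avoid interpreting those samples as reflecting induced rumination. Rely on the first afternoon and recalculate power.

This guidance rests on one laboratory's mostly young, female volunteers, and the pre-task decline is unconfirmed for second visits alone. Pilot both afternoons with our procedure before ordering assays.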